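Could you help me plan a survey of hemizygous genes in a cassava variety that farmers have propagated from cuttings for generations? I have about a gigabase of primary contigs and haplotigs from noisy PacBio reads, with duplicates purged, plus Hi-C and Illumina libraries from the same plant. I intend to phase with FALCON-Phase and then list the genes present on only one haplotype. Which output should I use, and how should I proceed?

Most people would run the defaults and compare the two pseudohaplotypes. However, primary sequence fills the alternate's gaps, so hemizygous genes can look homozygous. Default placement can also discard tens of megabases, although I can't say how far that generalizes beyond one cassava assembly.

Take unzip-style output instead. Compare its combined length and Merqury spectrum with the input's, listing unplaced haplotigs separately. If heterozygous k-mers disappear with trimmed ends, modify coords2hp.py to include the full length of every haplotig and check that they reappear. Validate rescued ends with spanning reads, since their placement and phase are not assured. For each candidate gene, expect roughly half the usual read depth on the haplotype that retains it.

Why would phasing lose sequence at all? The script truncates primary contigs and haplotigs at their alignment boundaries and discards the overhangs. Those may fail to align because of structural differences, but repeats, fragmented contigs or wrong pairings could also be responsible.

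Keep the default if unique sequence holds steady, and otherwise use the verified edited run. Then report read-supported genes within the regions your haplotigs cover.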